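# Identify a modified base by ranking positions, not pooling mismatches

In nanopore direct RNA sequencing of synthetic RNA with R9.4.1 pores and Guppy, biotinylated cytidine causes a dose-dependent rise in mismatches, mostly at reference U. Pseudouridine does the same. Pooling mismatches by reference base can therefore make you blame U for a modification on C. Ranking individual positions against unmodified controls recovers the correct base.

1. Sequence your sample alongside independent unmodified preparations of the same transcript. For synthetic samples, use one part modified nucleotide to two parts of its unmodified counterpart. Success at lower proportions isn't established.
2. Calculate the error rate at each position as mismatches / (matches + mismatches).
3. Normalize each position to its control rate. Subtraction is a reasonable first choice, although the best formula isn't established.
4. Rank the positions. For a 2 kb transcript, count the reference bases among the highest 100 and lowest 100.
5. Take the base enriched at the top relative to the bottom as your candidate.

U is already the most error-prone base in unmodified RNA. Because the pore senses about five nucleotides together, a modified C may tip neighboring U calls into errors. Alternatively, bulky biotin may degrade the whole read, with U suffering most. Neither explanation is established.

The misleading U rise isn't established for m5C or hm5C. With m1A, m6A or 2′-O-methylation, pooled rates can look unmodified.

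Ranking recovers C for biotinylated cytidine, m5C and hm5C, A for m1A and m6A, and U for pseudouridine. It cannot tell the cytidine modifications apart. It fails for partial 2′-O-methylation. At full substitution it recovers 2′-O-methyl A and U, misses G, and wrongly points to A for C. Its performance is known for only one template and isn't established for cellular RNA, mixed modifications, or other pores and base-callers.

In another system, first run both methods on a biotinylated cytidine standard and two unmodified preparations. If ranking misses C, or ranking one control against the other gives similar enrichment, use mass spectrometry. Otherwise, use ranking. If U errors rise, compare U sites with and without C in the pore's sensing window, matching baseline error. Excess only near C favors the neighbor explanation, so treat hits as windows. Similar excess in both favors read-wide degradation, so don't locate modifications from U hits.

Keep pooled rates for measuring baseline substitution error in unmodified RNA, or for following dose when you already know the modification is pseudouridine or biotinylated cytidine. To learn which base carries an abundant base modification, rank positions against matched controls.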